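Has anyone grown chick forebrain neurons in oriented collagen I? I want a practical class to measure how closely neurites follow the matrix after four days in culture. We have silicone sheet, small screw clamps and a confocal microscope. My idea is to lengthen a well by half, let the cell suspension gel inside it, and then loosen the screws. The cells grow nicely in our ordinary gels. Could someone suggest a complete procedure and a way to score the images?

Loosen the screws while the collagen is still partly liquid. Relaxing a 50% stretch after gelation can kill most embedded neurons by day 3, even though they are still round at release and stain live two hours afterwards. It buckles the fibrils too. Relaxing it just as short fibrils appear lets them line up and preserves survival.

1. Make wells about 0.35 mm deep in 1 mm PDMS. Treat them for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, so the collagen sticks, then rinse and dry.
2. Clamp at 30–40% stretch, as more adds little. The fibrils will run at right angles to the pull.
3. Rehearse with labelled collagen and pick the earliest release that aligns well. Temperature, pH, concentration and batch all shift it.
4. Fill the wells with ice-cold, neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml. Fill some unstretched wells too.
5. Release at your chosen time, normally about five minutes at room temperature. Three minutes tends to leave too few fibrils to orient. Waiting up to fifteen can still align them, but may not spare the cells.
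6. Let the relaxed gels set for 30 minutes at 37 °C, then add medium.
7. On day 3 or later, compare them with the unstretched wells by live/dead staining and a metabolic assay.
8. Have the class measure fibril and neurite angles θ from the intended direction at several depths and average cos(2θ). One means perfect alignment, and zero means no net alignment.

Random fibrils suggest you let go too soon, whereas wrinkles suggest you waited too long. Remake any gel that set before release, however good its first stain looks.

The evidence for delayed death is qualitative and limited to embryonic hippocampal neurons at 50% stretch, so run step 7 on your chick cells before term starts.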